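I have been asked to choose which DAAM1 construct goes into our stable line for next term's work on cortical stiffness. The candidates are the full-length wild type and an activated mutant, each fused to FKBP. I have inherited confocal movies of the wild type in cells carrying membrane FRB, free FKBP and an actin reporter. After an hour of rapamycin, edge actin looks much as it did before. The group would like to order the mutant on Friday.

The usual reading would be that unchanged actin means autoinhibition, but that assumes DAAM1 reached the membrane. Actin can apparently hold it back, so I could reject a construct that works.

I will compare the FKBP channels first. If only free FKBP moved, I need new movies before choosing. Waiting a day in rapamycin would be toxic, and a mostly mobile photobleaching result would not exclude retention.

After a baseline, I will apply 500 nM latrunculin A with 1 µM rapamycin and image every minute. Once micron-sized actin nodes appear and DAAM1 lines the membrane, probably at 15–20 minutes, I will wash three times within three minutes in warm medium with 1 µM rapamycin and no latrunculin. Filming must resume at once in that medium, because regrowth starts in two to three minutes.

If edge actin rises beyond that in a dish pulsed and washed without rapamycin, the wild type remains a candidate. That would only establish an effect during recovery, so our stiffness measurements would need matching pulse controls.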